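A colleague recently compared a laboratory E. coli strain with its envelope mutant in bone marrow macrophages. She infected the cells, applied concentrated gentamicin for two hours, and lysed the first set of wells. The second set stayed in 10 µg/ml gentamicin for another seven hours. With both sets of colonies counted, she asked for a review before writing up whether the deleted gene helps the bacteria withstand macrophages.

These counts cannot yet answer her question. Gentamicin enters macrophages by pinocytosis and, given hours, can act on the bacteria inside. An envelope mutation may change drug sensitivity, so the antibiotic alone could produce an apparent survival defect. Showing that the low dose barely kills in medium would not exclude this.

She should repeat the experiment with no antibiotic during the seven-hour incubation. For the kill, she should use the lowest dose that clears both strains from culture medium within two hours. She should then wash three times with warm drug-free medium, plate baseline lysates, and refeed with medium that also lacks penicillin and streptomycin. Survival is the final lysate count divided by the baseline count.

Supernatants should be plated after washing, partway through and before harvest, to confirm that they hold few bacteria per well relative to lysates. Substantial regrowth calls for better killing and washing, medium changes or a shorter run.

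No established factor can correct her existing counts. A defect that follows gentamicin sensitivity and vanishes without the drug should not be credited to macrophages.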